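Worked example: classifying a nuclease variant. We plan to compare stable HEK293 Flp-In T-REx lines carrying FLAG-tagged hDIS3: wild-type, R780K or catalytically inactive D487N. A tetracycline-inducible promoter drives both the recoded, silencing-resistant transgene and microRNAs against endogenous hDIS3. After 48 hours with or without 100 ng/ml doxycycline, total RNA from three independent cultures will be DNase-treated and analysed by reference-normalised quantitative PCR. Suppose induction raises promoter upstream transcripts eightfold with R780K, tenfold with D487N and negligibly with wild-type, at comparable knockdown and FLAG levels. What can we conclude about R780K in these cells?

Over the hours after doxycycline arrives, each cell reduces production of its own hDIS3 and begins making the tagged version. Through roughly two divisions, the old protein is diluted and degraded while the replacement occupies nuclear exosomes. Promoter upstream transcripts are made continuously and normally destroyed quickly, so their abundance at lysis reflects the cell's recent capacity to clear them.

One concern is that overexpressed hDIS3 might settle in the wrong compartment and miss these nuclear substrates. To explain an eightfold rise, that displacement would have to leave the nucleus severely short of enzyme. Yet wild-type protein, with the same tag and promoter and at comparable abundance and knockdown, keeps the transcripts at baseline. Any surplus in the cytoplasm therefore matters little to this readout. A localisation defect peculiar to R780K is not formally excluded, but the substitution lies in the exonuclease domain, making impaired RNA binding or degradation much likelier. The tenfold rise with D487N also shows that, by 48 hours, the cells depend on the replacement enzyme enough to reveal a defect.

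R780K is therefore a strong loss-of-function variant for clearing promoter upstream transcripts in these cells, behaving much like the catalytically inactive control. Eightfold versus tenfold does not by itself establish residual activity, and steady-state RNA levels cannot be converted directly into a percentage of catalytic activity.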